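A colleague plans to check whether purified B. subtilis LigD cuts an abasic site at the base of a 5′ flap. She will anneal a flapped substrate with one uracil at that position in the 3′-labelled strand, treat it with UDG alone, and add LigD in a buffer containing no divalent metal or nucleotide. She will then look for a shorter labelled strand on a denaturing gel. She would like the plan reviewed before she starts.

The plan is sound. Leaving out metal and nucleotide does cause trouble with this enzyme on a different substrate, the one-nucleotide gap made by UDG followed by APE1. There, LigD releases no detectable 5′-dRP unless it has Mn²⁺ and the templated nucleotide with which to fill the gap, so a bare reaction gives a false negative.

Her preparation uses no APE1. UDG removes the base and leaves the backbone whole, so LigD will meet an intact abasic site at the foot of a flap. It cleaves that substrate without metal or nucleotide, and her buffer is appropriate.

She can follow the ordinary procedure.

1. She should anneal the strands and treat with UDG, using the DNA promptly because abasic sites are fragile.
2. She should divide that preparation between a tube receiving LigD and a tube receiving the same volume of its storage buffer. The second tube will show how much breakage comes from handling alone.
3. She should incubate the two side by side in her planned buffer, with neither metal nor nucleotide added.
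4. She should move them to ice and add fresh NaBH₄ to 100 mM. Reduction stabilises the surviving abasic sites, which could otherwise break during heating and electrophoresis and be mistaken for enzyme product.
5. She should separate the strands by urea-PAGE and measure the shorter labelled fragment as a fraction of the total signal in each lane.
6. She should subtract the fraction in the no-LigD lane and read the excess as cleavage by the enzyme preparation.

In this experiment, the full-length band represents uncut substrate and the shorter band is the product she wants. No synthesis has to precede the cut, so supplying the ingredients for it is unnecessary. She should go ahead with the reaction as she designed it.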